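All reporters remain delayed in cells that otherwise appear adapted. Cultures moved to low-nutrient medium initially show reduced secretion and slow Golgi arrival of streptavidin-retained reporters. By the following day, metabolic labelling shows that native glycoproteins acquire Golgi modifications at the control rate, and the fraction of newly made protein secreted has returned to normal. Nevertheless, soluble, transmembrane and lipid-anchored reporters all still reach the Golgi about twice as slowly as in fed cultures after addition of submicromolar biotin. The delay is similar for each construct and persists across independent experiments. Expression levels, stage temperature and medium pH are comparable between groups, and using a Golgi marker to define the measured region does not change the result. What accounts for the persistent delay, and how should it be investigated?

Slow biotin-triggered release is the likeliest explanation, since all the reporters share that step and native cargo has recovered. Their agreement therefore cannot establish a general export defect. Submicromolar biotin can be limiting. Adapted cells may take it up more slowly, or biotin-poor medium may leave more empty streptavidin sites to soak it up and recapture reporter. These causes are unproven, and cargo-specific sorting remains possible.

- Titrate biotin from your current dose to the usual 40 µM, plus 100 µM, in each group's own medium. Converging half-times would support limited release, and you can then use a saturating dose.
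- To separate the causes, measure labelled biotin uptake, and match background biotin in the two media during adaptation.
- If the delay survives excess biotin, fuse the same cargo to self-aggregating mutant FKBP and release it with 50 µM synthetic FKBP ligand (SLF). Include two-hour deprived cells to show that this assay detects slowing. Normal transport in adapted cells would implicate the retention system, while a delay would suggest cargo-specific sorting or difficulty exporting a large synchronised cargo load. Temperature-sensitive VSV-G is another biotin-independent option.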